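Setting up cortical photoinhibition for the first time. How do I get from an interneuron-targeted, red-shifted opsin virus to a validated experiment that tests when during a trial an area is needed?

Work toward one measurement before collecting behavior: how quickly the area shuts down and how quickly it recovers in your own preparation. Recovery sets your time resolution, and it can take much longer than the opsin's closing time suggests.

I'd use Cre-dependent ChrimsonR in VGAT-Cre or Gad2-Cre mice, or a Dlx enhancer version in wild types. Pilot two or three dilutions spanning roughly 5 × 10^11 to 5 × 10^12 vg/mL, injecting 100 to 200 nL at each of two depths. Place a 200 µm fiber on the cortical surface and wait three to four weeks. Prepare fluorophore-only controls alongside.

Next, record with a silicon probe in awake mice. Start with 635 nm light at 10 Hz, using 2 ms, 2 mW pulses for the length of your epoch, and compare 5, 20 and 40 Hz. The 40 Hz common in ChR2 protocols can leave inhibition running into the next epoch, so choose the lowest rate that suppresses pyramidal firing almost completely through the layers, including between pulses. With strong expression in motor cortex, 10 Hz can suffice, but weaker expression or another area may need more. If no rate works, vary pulse width and test 0.25 to 4 mW peak at the tip. Record 1 to 2 mm away to measure spread, and follow firing for two seconds after offset. If it rebounds, add a 100 to 200 ms ramp. If it stays suppressed, reduce the rate, then power or expression. Repeat this late in the study, since expression can keep rising.

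For behavior, illuminate a random 20 to 25% of trials, using equal-length windows in each epoch, and end each early enough for activity to recover before the next. Include a window ending just before the trial starts to catch carryover. Mice can see red light, so shield the ferrule and use a matching masking light on every trial. A reasonable start is six to eight mice per group and about 100 light trials per condition each, analyzed by animal and followed by histology.

If you need sharper timing or want to map many areas, VGAT-ChR2 mice with a clear skull are better characterized and more consistent. Soma-targeted GtACR2 in pyramidal cells is a good option when you need tighter spatial control.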